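Immunologists inject antibody against Ly6G to clear mice of neutrophils. During allergic lung inflammation, many eosinophils, another kind of white cell, also bear this marker and can be lost, probably through direct depletion. Neutrophils then get credit for both. Any tool aimed through one marker may gain targets when a tissue changes state.

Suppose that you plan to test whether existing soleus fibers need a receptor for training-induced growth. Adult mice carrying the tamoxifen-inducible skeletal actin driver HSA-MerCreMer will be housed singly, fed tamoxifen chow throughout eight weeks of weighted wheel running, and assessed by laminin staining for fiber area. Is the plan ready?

The promoter aims Cre as Ly6G aims the antibody, and training, like inflammation, brings in other cells, here the differentiating progeny of satellite cells. Losing the receptor in these could stunt growth and falsely implicate existing fibers.

With the related HSA-CreERT2, dosing during surgical overload appears to reach such progeny, probably before fusion, so specificity is dependable only while satellite cells rest. Results vary between labs, and for your driver and exercise this remains a suspicion. Revise as follows.

1. Replace the chow with five daily doses, ending two weeks before running starts.
2. Confirm deletion in sedentary muscle.
3. Test sorted myogenic cells, including differentiating ones, for recombination early in training. A chow-fed pilot group should show whether the concern applies.
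4. Measure expression restored by fusion with in situ hybridization, and give the main cohort no maintenance doses.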